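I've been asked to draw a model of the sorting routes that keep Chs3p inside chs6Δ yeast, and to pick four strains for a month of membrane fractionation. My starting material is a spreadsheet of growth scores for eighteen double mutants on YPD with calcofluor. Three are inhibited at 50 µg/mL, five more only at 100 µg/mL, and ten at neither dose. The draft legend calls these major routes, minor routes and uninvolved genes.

Both the model and my shortlist assume that these scores track chitin, and two of the categories may not. The "minor routes" could include mutants that high dye inhibits because of other defects. The "uninvolved" group could contain partial suppressors, which YPD can miss. I could spend the month on the wrong strains.

So I'll rescore all eighteen on synthetic complete agar with 50 µg/mL calcofluor, adding one-tenth final volume of 0.7 M potassium phosphate, pH 7.0, before the dye to keep it soluble. Chitin production is reportedly higher on this medium. The precedent is narrow, so I'll first verify that my dose inhibits the weak suppressor chs6Δ apl6Δ and spares chs6Δ apl1Δ, the nonspecific control.

I'll compare tenfold dilutions with chs6Δ and with dye-free plates after two and three days at 30°C. Repeatable inhibition on both media at 50 µg/mL suggests strong suppression, and inhibition on synthetic alone suggests weak suppression. Candidates and doubtful negatives then get chitin measurements. Only strains with a confirmed increase earn an arrow or a fractionation slot.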